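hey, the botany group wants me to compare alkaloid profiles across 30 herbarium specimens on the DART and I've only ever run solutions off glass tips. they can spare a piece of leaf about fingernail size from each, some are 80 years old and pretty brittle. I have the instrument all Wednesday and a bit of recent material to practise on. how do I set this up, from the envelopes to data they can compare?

I'd make small extracts and use the glass tips you already know. Brittle leaf held in forceps can scorch and shed into the inlet, whereas extracts give repeatable replicates and leftovers for LC-MS.

Before Wednesday, weigh about 5 mg from each envelope, recording specimen number and age and cleaning your forceps each time. Crush it in its tube, add methanol at 50 µL per mg, sonicate for 15 minutes, spin and freeze the supernatant. Make extraction blanks and a pool of all 30 extracts. Wear gloves and crush in a hood, as old specimens may carry mercury or arsenic preservatives.

On Wednesday, try your practice extract in positive mode with helium at 250, 350 and 450 °C, scanning m/z 100 to 1000. Fix the temperature that best shows the expected protonated alkaloids. Check one old extract too, and concentrate them all equally if it's weak. Then run three tips per specimen in random order, with a blank and the pool every five specimens to track drift.

To check whether extraction misses anything, put 5 to 10 mg of dried practice leaf in a folded filter paper cone, which retains fragments while letting desorbed compounds through. Clamp it shut with the loaded tip on the gas axis, run at 350 °C for 30 seconds and compare with an empty cone. If extra alkaloids appear, run any spare specimen leaf likewise, treating those results as qualitative.

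Average across each signal, subtract background, align masses and normalise to summed alkaloid intensity. Give the botanists a specimen by ion table and a heat map or PCA, dropping ions that vary over 30% in the pool. Assignments are tentative because DART can't separate isomers. Colour the PCA by collection year as well, since degradation can masquerade as a species difference.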